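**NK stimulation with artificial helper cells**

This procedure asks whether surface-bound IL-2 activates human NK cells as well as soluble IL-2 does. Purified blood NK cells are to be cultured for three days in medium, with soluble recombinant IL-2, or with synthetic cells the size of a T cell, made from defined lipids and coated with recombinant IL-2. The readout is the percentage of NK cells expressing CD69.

1. **Review what goes into the wells.** Culture with activated CD4 T cells leaves some NK cells CD3-positive or CD4-dim, so excluding those markers loses them. These synthetic cells contain no T cell material, and ordinary gating applies without a tracking dye.
2. **Confirm NK purity and plate equal numbers.** This makes the starting populations comparable across the three conditions.
3. **Resuspend thoroughly on day three.** NK cells stuck to particles or to each other would be lost at the singlet gate.
4. **Stain for viability, CD56, CD3, CD4 and CD69.** Include a control lacking only the CD69 antibody, so that you can place the positive boundary.
5. **Run the synthetic cells by themselves.** Their scatter may overlap that of lymphocytes, and this tube shows where they appear in each channel.
6. **Gate on live, CD56-positive, CD3−CD4− singlets.** This removes any rare residual T cells while retaining the NK population. Apply this gate to all three conditions and report the CD69-positive percentage for each donor.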